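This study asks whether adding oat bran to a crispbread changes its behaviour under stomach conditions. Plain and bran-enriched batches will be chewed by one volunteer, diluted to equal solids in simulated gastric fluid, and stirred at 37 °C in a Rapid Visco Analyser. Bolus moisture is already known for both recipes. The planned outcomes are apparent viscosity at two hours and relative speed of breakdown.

Crispbread, though brittle when dry, chews into a cohesive wad that can travel with the paddle around a smooth cup without dispersing. To provide fixed obstacles, three plastic baffles measuring 1 × 1 × 50 mm will be mounted upright and evenly spaced on the wall. The standard paddle stays, clearing them by roughly 1 mm. We will verify free rotation and visible breakup beforehand.

Baseline viscosity will serve only for comparison between recipes. Short spikes probably reflect fragments catching at the baffles, so we will preserve them and report their disappearance as qualitative evidence of disintegration.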